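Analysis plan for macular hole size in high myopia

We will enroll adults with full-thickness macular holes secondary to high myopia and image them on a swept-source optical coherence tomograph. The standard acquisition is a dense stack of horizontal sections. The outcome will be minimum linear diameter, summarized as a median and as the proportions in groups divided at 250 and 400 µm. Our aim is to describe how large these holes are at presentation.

Each eye will also receive 24 radial sections, manually centered on the hole. In primary holes, Spectralis 19-line horizontal rasters read about 50 µm below radial scans on average, regrouping about one in five. That shortfall is not established for our device, dense stacks or secondary holes, but the extra scan costs little. Graders will select the widest section and measure its narrowest gap parallel to the pigment epithelium. Every value will carry its scan mode. Uncorrected horizontal values will serve for comparisons with horizontally measured series, and radial values will supply the main results.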